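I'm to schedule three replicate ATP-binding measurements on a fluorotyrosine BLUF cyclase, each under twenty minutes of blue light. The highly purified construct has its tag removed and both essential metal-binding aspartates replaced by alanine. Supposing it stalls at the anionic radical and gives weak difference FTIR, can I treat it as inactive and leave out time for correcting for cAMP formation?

This resembles inferring no output from a flash response and a subtraction, which can overlook gradual build-up and anything already switched on. Probably for those reasons, a cyclase with such spectra can show almost wild-type efficiency in steady light, and that would deplete my ATP.

But a hidden lit population can only make cAMP through a working active site. Without those aspartates, this construct cannot position the metals that catalysis requires. Its sensor may well switch on during the twenty minutes, and it still won't cyclise appreciable ATP.

I'll book the three runs as planned and fit ordinary binding curves, with no turnover correction.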